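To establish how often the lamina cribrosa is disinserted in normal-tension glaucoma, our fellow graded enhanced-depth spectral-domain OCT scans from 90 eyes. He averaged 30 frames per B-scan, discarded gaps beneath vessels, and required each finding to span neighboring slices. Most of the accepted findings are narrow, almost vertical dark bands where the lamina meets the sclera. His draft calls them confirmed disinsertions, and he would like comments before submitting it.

These precautions deal with noise and vessel shadows, but they do not justify the word "confirmed." Scleral collagen is birefringent, meaning that it changes the polarization of light passing through it. Because conventional OCT registers only the component matching its reference beam, continuous tissue can show just this sort of vertical band. It needs no vessel, withstands averaging, and can recur in neighboring slices and en face.

The most valuable addition is to see whether each band remains once polarization no longer affects brightness.

First, ask whether the scanner records two orthogonal channels, a feature called polarization-diversity detection. If it does not, take dense volumes of the flagged eyes on one that does. A swept-source label is no guarantee.

Second, with reference powers balanced, use the complex channel signals to build two images. The dependent image, |E1 + E2|², imitates ordinary OCT, while the independent image, |E1|² + |E2|², removes the artifact.

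Third, if shadows hide the lamina, transform both with μ = ln(1 + I/S)/(2Δ), taking I as linear pixel intensity, S as the intensity summed below it, and Δ as axial pixel spacing. This attenuation conversion cannot cure birefringence artifacts by itself.

Fourth, recover the original band in the dependent image, which establishes that you are looking in the right place.

Fifth, open that same slice in the independent image. Reject the band if it fills in. If it stays dark and shadowing is excluded, a structural defect is supported. Check the paired en face images for agreement.

Most bands will probably hold up, although too little is known to predict how many. Should rescanning prove impossible, write that the peripheral gaps suggested focal defects and that birefringence artifact could not be excluded. State the device, list central holes separately, and show how prevalence changes when some peripheral gaps are reclassified.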